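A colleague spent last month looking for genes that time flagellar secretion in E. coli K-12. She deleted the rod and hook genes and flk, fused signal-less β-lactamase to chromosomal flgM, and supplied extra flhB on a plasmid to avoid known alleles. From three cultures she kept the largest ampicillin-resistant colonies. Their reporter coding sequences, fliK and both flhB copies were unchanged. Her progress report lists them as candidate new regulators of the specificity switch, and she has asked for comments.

The report's conclusion is premature, because resistance shows only that β-lactamase reached the periplasm. Once extra flhB masks the usual mutants, about half of what remains can be secY (prl) alleles, which let Sec carry proteins without signal peptides. None of her sequencing would detect them. Even the flagellar isolates may have weakened export pores and no altered regulator. I recommend the following work.

1. Broaden the collection to at least ten independent cultures, plating about a billion cells from each with the plasmid copy expressed. Try bile-salt agar with 15 µg/mL ampicillin, adjusted against her parent. Replica-plate to remove background, and save small colonies too.
2. Delete fliP from every isolate. This matters most, since anything still resistant is bypassing the flagellum. In those strains, sequence secY and look upstream of the reporter for a deletion that attaches the flgA signal peptide. Linkage to markers near secY, flhBAE and fliE–fliR offers another quick way to sort them.
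3. For isolates that needed fliP, sequence fliQ, fliP and fliR. Make one derivative lacking fliK and another with flk restored. Pore mutants should lose late export in both, whereas mutants missing FlhB's cleaved domain do without FliK. A sluggish pore probably holds FliK long enough to trigger switching with no rod or hook present.
4. Determine ampicillin MICs for FlgE-Bla and FliK-Bla in rodless versions of these strains. Most pore mutants export these early substrates poorly, but a normal MIC does not clear a candidate.
5. Test any independently repeated allele for recessiveness. If it is recessive, provide that wild-type gene as well and repeat the selection.

These expectations rest on limited Salmonella evidence, and slower FliK transit has not been measured directly. Her fliP deletions will show how the classes divide in E. coli.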